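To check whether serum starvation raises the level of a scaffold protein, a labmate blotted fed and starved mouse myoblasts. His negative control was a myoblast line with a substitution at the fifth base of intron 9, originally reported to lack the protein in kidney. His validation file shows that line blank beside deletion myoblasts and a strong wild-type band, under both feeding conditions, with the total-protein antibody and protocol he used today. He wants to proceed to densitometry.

A weakened splice donor can yield protein in one cell type despite giving a blank in another. That matters when a negative control rests solely on a report from different cells, and it calls for comparison with a validated deletion. Here that comparison already exists for myoblasts, with the same antibody and both treatments, so an empty lane is the right expectation. He should keep his control and continue normally, dividing each wild-type band by its loading signal and comparing starved with fed samples.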